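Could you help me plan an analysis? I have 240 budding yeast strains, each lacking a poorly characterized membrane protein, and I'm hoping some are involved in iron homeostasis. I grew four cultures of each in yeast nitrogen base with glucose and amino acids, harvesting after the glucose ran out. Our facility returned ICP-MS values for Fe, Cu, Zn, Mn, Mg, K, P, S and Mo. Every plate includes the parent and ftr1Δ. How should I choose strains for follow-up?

Start with the molybdenum column. In medium this well supplied, losing high-affinity iron uptake can raise Mo without noticeably moving iron or the other transition metals, so an iron ranking could discard your best strains.

1. Compare ftr1Δ with the parent. Evidence for a purely Mo response is sparse and specific to synthetic medium, so also verify it with fet3Δ, ctr1Δ and an iron-limited parent.

2. Remove biomass and plate effects. For each element, subtract the reference median and divide by the robust standard deviation.

3. Shortlist scores above about 3.5 for Mo or below −3.5 for Fe or Cu. Those decreases also occur in uptake mutants. Refine the thresholds using your controls and false discovery rate.

4. Provisionally assign high-Mo strains to iron deficiency or inadequate copper supply. Mitochondrial failure is the leading alternative, favored by low K and Mn. Low Mg and P suggest a vacuolar ATPase fault.

5. Test chelator sensitivity, iron-regulon expression and glycerol growth, and see whether iron or copper supplements correct growth and Mo. Leave molybdate transport until afterward.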